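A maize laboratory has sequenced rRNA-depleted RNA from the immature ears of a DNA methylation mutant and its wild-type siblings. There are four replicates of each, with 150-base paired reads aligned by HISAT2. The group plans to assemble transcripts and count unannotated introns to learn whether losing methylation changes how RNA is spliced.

Begin with an unspliced read from a repeat that has a similar copy nearby. Polymorphism, editing or sequencing error may make its far end match the neighbor better. If the mismatches avoided outweigh the splicing penalty, the aligner jumps between copies and reports an intron.

That jump can have canonical motifs and long overhangs, and it recurs because replicates share the repeats. Its frequency rises with repeat RNA, which is why depleted brain libraries are affected several times more than poly(A) ones. A mutant that transcribes more transposons could likewise appear to splice more.

The cause implies the test: false junctions should have similar, multicopy flanks. EASTR applies it to each sample before assembly.

1. Extract 100-base windows centered on both splice sites.
2. Align them with minimap2, using k-mer length 3, minimizer window 2, chaining score 25, match 3, mismatch 4, gap opening 12/32 and extension 2/1. Keep junctions without an alignment.
3. Take each aligned segment's central 30 bases, and make a hybrid joining the 15 exonic bases on either side. Count end-to-end genomic hits for all three with Bowtie2. A hybrid hit means the sequence can arise without splicing.
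4. If similarity extends at least seven bases on both sides of both sites, with starts offset by under 14 bases, flag the junction when both segments map repeatedly or the hybrid maps contiguously.
5. Otherwise, keep likely duplicated exons, with offsets of at least 43 bases and no hybrid hit. Flag the rest only if both segments have roughly ten or more hits.
6. Remove alignments supporting flagged junctions, screen the guide annotation too, and assemble.

Report each genotype's flagged fraction, recount distinct junctions, and interpret only the remaining excess. The test has little experimental validation, so check that removals are mostly unannotated and score poorly with an independent splice predictor, and inspect losses in tandem gene families.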